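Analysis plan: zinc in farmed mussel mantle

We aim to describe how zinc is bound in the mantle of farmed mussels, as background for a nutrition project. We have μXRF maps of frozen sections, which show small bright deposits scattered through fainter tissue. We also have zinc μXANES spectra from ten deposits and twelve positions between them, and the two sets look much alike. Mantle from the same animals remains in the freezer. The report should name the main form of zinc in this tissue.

A hasty report would assign the deposits' ligand to the entire mantle, and could name the wrong dominant form. A microbeam needs ample zinc to give a clean spectrum, so the positions between deposits may themselves be moderately enriched. Their agreement with the deposits would then tell us nothing about dilute tissue, which may hold most of the zinc. Our decisive comparison will be deposits against bulk.

1. We will measure bulk XANES on matched mantle and base all whole-tissue claims on it. We will keep it frozen or use a broad beam on intact pieces, since fresh grinding can bring zinc into contact with new ligands.

2. We will place all 22 points on the maps' intensity histograms, allowing for thickness, and label them high, moderate or low. If low points are missing, we will count longer, widen the beam or sum weak spectra.

3. We will calculate w, the background-subtracted counts of all pixels in the sampled intensity range divided by the total for a representative map. For a species with fraction f in that range, f_bulk = w × f + (1 − w) × f_rest. The points alone only confine f_bulk between w × f and w × f + 1 − w.

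4. We will fit all spectra with one calibration and one set of standards. Zinc histidine has an edge about 1 eV below zinc malate and a lower, broader white line. A malate component may also represent citrate or hydrated zinc. EXAFS will check coordination, with Zn–O/N distances near 1.96–2.03 Å for tetrahedral and 2.06–2.12 Å for octahedral sites.

5. We will fit the bulk spectrum as a mixture of our point spectra. A match would ease the concern, while a mismatch would suggest a missed pool or a preparation artifact.

Evidence for this bias is limited and comes from plants, so we predict no particular ligand. If bulk measurement fails, we will report the measured locations with their loadings and declare whole-mantle speciation undetermined.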